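Quantifying RUFY1 on immunoblots: matching size does not identify a band

RUFY1 has a long isoform of about 80 kD and a short isoform of about 70 kD. When an immunoblot shows bands at both sizes, it is natural to sum them as total RUFY1 or to report the lower one as the short isoform. Assigning these bands by size alone is unsafe. In HeLa lysates, the Santa Cruz antibody sc-398740 detects the long isoform at about 80 kD, but its 70 kD band is non-specific and survives RUFY1 knockdown.

With this antibody, quantify only the 80 kD band. This leaves the short isoform unmeasured, so a reasonable label for the result is long-isoform RUFY1 rather than total RUFY1.

For a workable protocol, lyse cells in RIPA with protease inhibitors for 30 minutes on ice, spin at 16,000 × g for 10 minutes, and measure protein. Run SDS-PAGE, transfer to PVDF, and block overnight in 10% skim milk. Incubate with primary antibody for 2 hours and HRP secondary for 1 hour, both at room temperature in PBS with 0.05% Tween 20, washing after each. Develop by ECL and measure the upper band, using α-tubulin as the loading control.

The lower band comes mainly from something other than RUFY1. Its identity is unknown, as is whether the short isoform contributes a little signal. Antibodies can bind unrelated proteins of similar size, and including a constant background pulls fold changes toward one. Measuring only the upper band avoids that background whatever its source.

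To check another antibody or cell line, blot control and knockdown lysates side by side, using an siRNA that targets both isoforms and 60 hours as a starting knockdown time. Exclude the lower band if only the upper one falls, count both if both disappear, and troubleshoot the knockdown and antibody if neither falls.

The short isoform itself is real: it is less abundant than the long isoform in HeLa and about equally abundant in HEK293T. A 70 kD band seen with another antibody can therefore be genuine. The Santa Cruz antibody's behavior in other cell lines and across lots is untested, so leave its lower band out there too unless knockdown removes it.

By default, with sc-398740, exclude the 70 kD band, quantify the 80 kD band, and report it as long-isoform RUFY1.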